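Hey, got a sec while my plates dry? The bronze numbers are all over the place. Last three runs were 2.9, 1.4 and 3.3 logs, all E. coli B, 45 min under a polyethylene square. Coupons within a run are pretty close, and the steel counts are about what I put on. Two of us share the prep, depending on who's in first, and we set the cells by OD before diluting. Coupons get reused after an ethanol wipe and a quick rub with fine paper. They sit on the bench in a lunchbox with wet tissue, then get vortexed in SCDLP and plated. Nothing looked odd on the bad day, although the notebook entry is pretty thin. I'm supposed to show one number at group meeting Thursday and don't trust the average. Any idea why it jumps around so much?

I'd suspect coupon prep first. Tight replicates with big jumps between runs point to something shared by the day's batch, and two people's quick rubs can leave quite different amounts of oxide and residue. Agree on one routine, such as a detergent wash, 20 strokes with fresh P1200 paper, a water rinse, ethanol, and 30 minutes' drying before inoculation.

Next is culture history, since matching OD doesn't match growth phase, and stationary cells are usually tougher. Ask whether one of you uses broth and the other plates, as broth-grown E. coli can be harder to kill on copper. That varies between labs and may not hold on bronze, so check it in the comparison below. Fix the growth method and time, diluent and wait before use. Third is bench temperature, because a cold morning slows killing. Put the lunchbox in a 25 °C incubator, or at least log the temperature. Your steel counts could look fine in all three cases.

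Ask who prepped the 1.4 run. Then, if there's time, each prepare a suspension and six coupons your usual way, and test all four combinations in triplicate in one box. That shows whether the difference follows the coupons or the cells. If it follows neither, control the temperature and compare unused bronze with your reused pieces.

For Thursday, show all three runs as dots and say, "Mean 2.5 logs, range 1.4 to 3.3, three runs." You have no grounds to drop the low one, and it's fair to say the bronze killed at least 96% every time.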